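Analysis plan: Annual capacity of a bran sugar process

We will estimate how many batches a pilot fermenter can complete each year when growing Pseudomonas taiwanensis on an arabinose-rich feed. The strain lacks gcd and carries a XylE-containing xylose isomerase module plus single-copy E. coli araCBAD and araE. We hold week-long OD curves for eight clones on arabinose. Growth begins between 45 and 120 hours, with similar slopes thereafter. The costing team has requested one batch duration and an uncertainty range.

Base the capacity estimate on a rebuilt, verified strain, after testing the present cassette for a harmful gene. Averaging the existing curves would probably combine the wait for mutants with those mutants' growth rates.

We will first retest colonies from independent late cultures and sequence the cassettes of prompt growers. Genes with recurring stops or frameshifts will be omitted, while genes with missense changes will be deleted to test necessity. The leading candidate is araE, which hampers this host on arabinose even at one copy under native control. Since araCBAD alone supports good growth, extra transport and stronger expression will be deferred.

The change will be reconstructed in the unevolved parent and accepted only if lag and rate both match the isolates. Evidence across laboratories is mixed, so we will also verify performance in our feed, trying weak transporter expression if the minimal cassette fails.

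For each accepted clone, the rate μ is the slope of ln(OD) against time. Assuming exponential growth, batch duration equals lag + ln(target OD/starting OD)/μ + turnaround. Annual capacity is available hours divided by duration, reported with its range across clones.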